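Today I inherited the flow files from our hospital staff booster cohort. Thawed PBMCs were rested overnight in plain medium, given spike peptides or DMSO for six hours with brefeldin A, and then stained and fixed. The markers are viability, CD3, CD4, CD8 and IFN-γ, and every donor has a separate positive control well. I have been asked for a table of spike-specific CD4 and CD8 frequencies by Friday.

The step that matters most is subtracting each donor's own DMSO background, using exactly the same gates as for the peptide well.

Is that enough here? It would fall short after about 24 hours with peptide, when IFN-γ from specific T cells has activated MAIT, γδ and NK cells. That signal is missing from the DMSO well, so I would have to exclude those lineages before gating CD4 and CD8. But these cells saw peptide for six hours, within the period when the producers are conventional T cells, and brefeldin A was holding back secretion. The overnight rest involved no peptide and does not count. The standard analysis fits, and the panel is sufficient.

1. I will check compensation and plot events against time to remove any unstable stretches of acquisition.
2. I will select lymphocytes, singlets, live cells and CD3+ cells, keeping the CD3 gate wide enough for activated cells that have dimmed.
3. I will split these into CD4+ and CD8+ populations.
4. I will set the IFN-γ boundary using the DMSO well and apply it unchanged to that donor's peptide well.
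5. I will confirm that the positive control responded, and flag samples with poor viability or too few parent events.
6. For each subset, I will calculate 100 × IFN-γ+ events ÷ parent events, then take the peptide percentage minus the DMSO percentage.
7. I will apply the lab's predefined positivity rule and inspect the plots for any donor with unusually high background.

Friday's table will give the raw, background and net percentages for both subsets, with event counts so that readers can judge the small values. The accompanying note will state the stimulation time and gating order. There is no reason to thaw more cells or add markers.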